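A zebrafish biologist naturally assumes that more glow from a pacemaker reporter means more pacemaker. But the reporter also labels the heart's outer covering, and in one double mutant those cells pile up where pacemaker tissue is absent. Any label can acquire a second meaning in an untested background.

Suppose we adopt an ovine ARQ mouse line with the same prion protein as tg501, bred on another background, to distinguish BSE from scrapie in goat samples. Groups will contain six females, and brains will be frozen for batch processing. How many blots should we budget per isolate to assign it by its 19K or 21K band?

A small budget presumes that an identifier keeps its meaning in a new host, where other types may share it. Like the glow, 21K could be credited to the wrong source, hiding BSE as scrapie. Goat BSE gives uniform 19K in tg501 but occasional 21K in tgShpIX, despite identical sequences. Our line must therefore be checked.

1. Run BSE and scrapie references in the new line.
2. Budget one lane per mouse, without pooling, and count each pattern.
3. Add ovine VRQ and bovine PrP groups, making 18 lanes per isolate, plus references.
4. Flag BSE when transmission is least efficient in VRQ mice, provided reference BSE reproduces that ranking. Exclude it only when profile and blots both support scrapie.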